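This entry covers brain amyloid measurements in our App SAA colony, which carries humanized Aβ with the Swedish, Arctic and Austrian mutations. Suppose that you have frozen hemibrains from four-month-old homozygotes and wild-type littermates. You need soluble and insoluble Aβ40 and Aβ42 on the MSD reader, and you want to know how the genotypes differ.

Use the V-PLEX 4G8 kit. The Arctic mutation lies inside its epitope, which makes 6E10 look safer, but the 4G8 kit is the more sensitive in this tissue. The size and cause of that advantage are unsettled.

1. Homogenize in Tris-buffered saline with protease inhibitors, and spin at 100,000 g for one hour at 4°C. Keep the supernatant, which holds soluble Aβ.
2. Homogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0, and leave it for three hours at room temperature to dissolve aggregates. Clear at 20,800 g for 20 minutes at 4°C.
3. Load the soluble fraction undiluted. Dilute the guanidine extract 1:20 in Diluent 35, because concentrated denaturant disrupts antibody binding.
4. Spike pooled extract with equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42, because the genotypes make different peptides. If recovery differs, first try calibrating each genotype with its own peptides before comparing concentrations.
5. Report Aβ42/Aβ40 beside the concentrations, since any detection factor common to both peptides cancels.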